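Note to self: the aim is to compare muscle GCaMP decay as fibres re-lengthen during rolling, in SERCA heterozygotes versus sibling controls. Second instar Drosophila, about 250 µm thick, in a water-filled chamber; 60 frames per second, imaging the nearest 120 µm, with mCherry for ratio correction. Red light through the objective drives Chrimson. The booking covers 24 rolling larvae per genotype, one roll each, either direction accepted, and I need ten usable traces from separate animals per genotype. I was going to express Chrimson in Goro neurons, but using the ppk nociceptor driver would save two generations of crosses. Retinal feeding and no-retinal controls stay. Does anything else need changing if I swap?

Driving ppk neurons should produce rolling, and because the booking counts rolling larvae, a lower response rate would not itself shrink the sample. The no-retinal controls cover responses to light alone, mCherry corrects much of the motion artefact, and both genotypes share the driver. Yet all 24 animals could roll well without yielding ten traces of fibres re-lengthening.

The imaged 120 µm covers only the near half of the larva. A rolling larva holds a C-shaped bend while rotating about its long axis, so fibres shorten as they travel towards the inside of the bend and lengthen as they leave it. With the bend lying in the chamber plane, one transition happens on the near side and the other on the far side. Roll direction relative to the bend therefore largely decides which is visible. Accepting either direction does not make both useful. An even split gives about 12 suitable rolls per genotype, already close to the minimum.

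The swap could change that split. Goro neurons sit centrally, downstream of the sensory map, so activating them should convey little about where the light comes from. Nociceptors tile the body wall, and uneven stimulation steers the roll. Light through the objective may favour those on the near side. Red light should cross 250 µm fairly well, which limits the asymmetry, but the imaging light can also excite Chrimson in the near body wall. The resulting bias might help, or it might put re-lengthening out of view in most animals. If only a quarter of rolls were suitable, there would be about six traces per genotype.

Start the Goro crosses now, and meanwhile image about 20 ppk larvae in the actual chamber with both light sources on, counting rolls that give a trackable decay during re-lengthening. If clearly more than half do, make the swap and drop the crosses. If the yield is around half or lower, stay with Goro for the booking.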